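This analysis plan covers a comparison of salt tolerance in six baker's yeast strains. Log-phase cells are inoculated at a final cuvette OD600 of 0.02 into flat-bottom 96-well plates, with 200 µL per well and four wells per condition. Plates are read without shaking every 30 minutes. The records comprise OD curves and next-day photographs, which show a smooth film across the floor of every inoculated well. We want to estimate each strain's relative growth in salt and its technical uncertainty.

Divide each blank-corrected OD by its strain's untreated mean, using the time when the untreated reference strain leaves exponential growth. Report mean ratios with standard errors that include control variability.

This would mislead if sparse founders had grown into separate microcolonies, because readings from static wells would then depend on colony position. Here, the wells started at 0.02 in 200 µL, and the photographs show continuous lawns, so that cause is absent. We will therefore retain all wells, treat their scatter as ordinary technical error and make no change to the inoculum.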